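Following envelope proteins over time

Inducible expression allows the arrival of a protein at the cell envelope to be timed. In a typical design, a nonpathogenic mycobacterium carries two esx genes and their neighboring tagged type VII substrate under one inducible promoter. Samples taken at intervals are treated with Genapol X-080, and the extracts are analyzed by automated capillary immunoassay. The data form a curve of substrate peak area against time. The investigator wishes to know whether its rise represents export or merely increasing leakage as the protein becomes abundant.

The question requires a parallel culture that produces the substrate without delivering it to the extractable pool. Uninduced cells cannot serve, because they make little substrate. A secretion motif mutant seems suitable, but it may be blocked only for release into the medium and remain fully extractable. Its curve could then follow the parent's, inviting the false conclusion that the entire rise is leakage.

Where the substrate is encoded behind its own esx pair, begin by deleting the pair. This can abolish both the released and the extractable signal. The reason is unknown, although the Esx proteins may contribute targeting information.

1. Excise both esx genes without disturbing the promoter or the substrate's ribosome-binding site, coding region, motif or tag.
2. Induce the two strains together. At each time to be interpreted, analyze whole cells, supernatant, detergent extract and extracted pellet. Loss of the supernatant peak is never sufficient validation.
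3. Establish that the deletion strain has a cellular peak large enough to make a flat extract trace informative. The peak need not grow beyond the parent's, as retained substrates often do not accumulate.
4. Measure a lysis marker and endogenous surface proteins in the same samples. The former should stay with the cells, and the latter should extract normally.
5. Approve the control when substrate is found in the cells and in neither external fraction. Should an extract peak remain, the candidates include compensation by chromosomal esx genes, pair-independent export and nonspecific extraction. A mutant of the relevant secretion system is the next test.

Dividing lysates into soluble and insoluble material cannot replace these steps, because that distribution may stay unchanged when export fails. Exposure itself should be confirmed by labeling intact bacteria.

The deletion's generality is not established, so validate it for each new protein. Motif mutants remain reasonable where no associated pair exists or where they have already passed a detergent extraction test.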